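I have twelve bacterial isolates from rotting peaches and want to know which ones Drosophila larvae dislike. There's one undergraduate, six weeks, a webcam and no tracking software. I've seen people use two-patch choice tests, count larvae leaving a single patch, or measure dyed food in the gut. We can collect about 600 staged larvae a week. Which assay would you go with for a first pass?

I'd count larvae leaving a single patch. It needs only still photographs and gives a simple fraction per plate. Two-patch tests depend partly on which patch larvae find first, while dye measurements take more handling and confuse dislike with sickness.

Use 9 cm plates of LB or apple-juice agar, made up to 2% agar. Plain agar can erase avoidance of Erwinia carotovora (Ecc15), and perhaps of your isolates, apparently because overnight cultures need fresh nutrients to become repellent and yeast paste isn't enough.

Heat-kill the yeast so that fermentation doesn't vary between plates. Pellet overnight cultures, resuspend them in PBS to one high density (OD600 around 200 is a reasonable start), and mix 100 µl into 0.5 g of yeast. Rest a central patch of about 100 µl on each plate for 30 minutes at room temperature. Put 20 rinsed larvae of the same age on each patch, using second or early third instars, since older ones wander anyway. Keep them at 25°C in the dark, and photograph against black at one, two and four hours.

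Twelve isolates, a yeast-plus-PBS control and a positive control take 280 larvae, so you can run the whole panel twice a week. Ecc15 is a good positive if you can get it, and otherwise try yeast with quinine, though that only checks the larvae's response.

Spend week one getting the controls to separate and choosing your endpoint, aiming for under about 15% leaving clean yeast. Weeks two to four then give six replicates per isolate, each from a fresh culture. Code the plates so that scoring is blind, treat each plate as one replicate, and compare it with that day's control. Prod any larvae that stay, because a toxic isolate can immobilize them and look acceptable.

Use the last two weeks to retest the best three at several doses and in a two-patch test against clean yeast. Score that at two hours as well as early, since larvae may enter a patch before rejecting it. Choice is also the better fallback if nothing drives leaving, as it can reveal milder preferences. Try another nutrient agar and a longer run before calling an isolate acceptable. Dye is worth adding if larvae stay but seem not to eat.

Freeze glycerol stocks and check growth before you start, since acetic acid and lactic acid bacteria from fruit often need mannitol medium or MRS and an extra day.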